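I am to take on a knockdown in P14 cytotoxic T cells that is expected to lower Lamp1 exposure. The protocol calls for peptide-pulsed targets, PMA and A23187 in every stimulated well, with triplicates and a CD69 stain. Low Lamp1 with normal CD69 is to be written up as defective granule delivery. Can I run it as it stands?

I would be treating one missing signal as proof of one missing ability. If the signal has other needs, the ability could be there unseen. I remember that kidney cells in chips can die without releasing their injury marker, possibly because its shedding is suppressed.

My counterpart to shedding is attachment to the target, and CD69 won't vouch for that. I could blame delivery in cells that simply cannot hold on.

So I need to amend the protocol. The drugs substitute for early TCR signalling, but full degranulation can still need integrin binding and perhaps pulling. Other groups get mixed results, so I'll check with 10 µg/mL anti-LFA-1 and an isotype control. I'll run no stimulus, drugs, targets and both for 90 minutes, and count conjugates. Losing only what targets add would suggest failed contact. Until contact proves intact, I'll list adhesion, delivery and fusion as open candidates.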